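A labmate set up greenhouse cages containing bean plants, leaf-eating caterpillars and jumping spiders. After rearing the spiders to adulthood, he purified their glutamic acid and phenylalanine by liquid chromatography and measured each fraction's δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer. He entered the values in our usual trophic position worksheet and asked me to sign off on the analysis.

The δ15N spacing between these two amino acids appears to grow by just 1.9‰ or so from prey to spider, whichever instrument measures it. Our worksheet expects about 7.6‰, so it would score these third-level animals near 2.25 even with flawless chromatography.

Replace its formula with TP = 2 + (spacing + 8.4 − 1.89) / 7.64, where spacing is glutamic acid minus phenylalanine and 8.4 accounts for the beans. This preserves the caterpillar's normal enrichment while counting the spider separately. The spider figure remains uncertain, and subtracting the caterpillars' spacing from the spiders' would test it directly.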